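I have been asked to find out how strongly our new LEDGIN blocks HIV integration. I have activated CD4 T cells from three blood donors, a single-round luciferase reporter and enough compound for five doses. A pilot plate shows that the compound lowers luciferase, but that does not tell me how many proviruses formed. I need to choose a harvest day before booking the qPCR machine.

Ordinarily I would wait a week for unintegrated DNA to clear, but that can flatten or invert this curve. Cells expressing the reporter appear to be outgrown, so vehicle cultures lose proviruses while drug-silenced ones persist. I will instead fit vehicle-normalized copies per cell from nested Alu-LTR qPCR on day 3. I will repeat the assay on day 7 and divide day 7 copies by day 3 copies at each dose. If that ratio rises with dose, late counts understate inhibition. Outgrowth is inferred from few donors, so I will check each of mine.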